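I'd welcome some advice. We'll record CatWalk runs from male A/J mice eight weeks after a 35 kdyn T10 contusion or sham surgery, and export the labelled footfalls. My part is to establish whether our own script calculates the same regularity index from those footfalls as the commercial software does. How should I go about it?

Applying a standard score to a single inbred strain gives me pause, because a strain's inborn quirks can pass for experimental findings. Uninjured A/J mice score only about 50% for regularity, which probably hides mild contusion. Someone seeking their lasting deficit should use girdle support, then four-paw support.

That trap, however, requires an inference from the score to the state of the cord. You are comparing two calculations on identical footfalls. Your shams may well score poorly and overlap with the injured mice, but a run worth 50% in one program should be worth 50% in the other.

Do an ordinary agreement check. Give both programs the same runs and labels, set a tolerance that allows for rounding, and plot the paired differences against their means. Trace any mismatch through the step sequence. Your A/J recordings will serve as they are.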